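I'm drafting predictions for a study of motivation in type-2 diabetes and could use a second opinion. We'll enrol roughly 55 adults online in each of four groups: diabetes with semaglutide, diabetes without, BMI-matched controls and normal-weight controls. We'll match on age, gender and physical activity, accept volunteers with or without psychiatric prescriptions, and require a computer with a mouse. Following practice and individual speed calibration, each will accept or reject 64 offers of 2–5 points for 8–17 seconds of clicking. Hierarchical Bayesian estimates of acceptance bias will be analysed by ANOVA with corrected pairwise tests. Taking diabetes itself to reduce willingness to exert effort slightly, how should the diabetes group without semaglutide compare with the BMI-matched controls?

What catches my eye is that psychiatric prescriptions are allowed but not matched. Antidepressant use tends to be more common in type-2 diabetes, and both the drugs and the depression they treat can affect willingness to work for reward.

For that to explain a group difference, the imbalance and the effect would both need to be substantial. As a rough illustration, suppose use is 10–15 percentage points higher in the diabetes group and users differ in acceptance bias by 0.3 standard deviations. The group mean would move by only about 0.03–0.05 standard deviations. BMI matching probably narrows the imbalance, since antidepressant use also rises with obesity, and the direction is uncertain because treatment can relieve low motivation as well as blunt it. That contribution is small beside a diabetes effect of, say, 0.2–0.3 standard deviations, and beside the standard error of your comparison, about 0.19. It wouldn't change my prediction or justify excluding those volunteers.

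The diabetes group without semaglutide should therefore show a slightly lower acceptance bias than the BMI-matched controls. They should accept somewhat fewer offers at the same reward and effort, most visibly where the decision is close. Speed calibration keeps the task comparably demanding for slower clickers, and matching on BMI and activity makes this your most direct comparison for diabetes itself.

Expect the two distributions to overlap heavily. With 55 per group and correction for six pairwise tests, you would need a difference of roughly 0.65 standard deviations for 80% power, so a slight true reduction will more often than not miss significance. I would predict the direction, name this as the primary planned contrast, and report its size with an interval.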